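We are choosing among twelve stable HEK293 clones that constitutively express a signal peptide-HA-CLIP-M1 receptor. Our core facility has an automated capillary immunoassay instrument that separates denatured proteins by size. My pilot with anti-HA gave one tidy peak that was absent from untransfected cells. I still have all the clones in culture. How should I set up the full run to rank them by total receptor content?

The most important change is to detect with an anti-SNAP antiserum that also binds CLIP. When HA sits between a signal peptide and CLIP, anti-HA can recognize immature receptor while overlooking the mature, N-glycosylated form, which may be most of the protein. Denaturation does not reliably cure this, and a capillary assay depends on antibody recognition just as a blot does. Your top clone could simply be the one that processes receptor worst.

1. Grow the clones alongside parental cells. Treat an extra dish of one clone with about 6 µM tunicamycin overnight.
2. Extract in 1% Triton X-100 and 0.5% deoxycholate with protease inhibitors. Clear the lysates, dilute them to suit the instrument, and heat in reducing sample buffer at 60–65 °C. Do not boil.
3. Run everything with anti-SNAP/CLIP within its linear range. Load a few of the same lysates into neighboring capillaries for anti-HA.
4. Identify peaks in the anti-SNAP/CLIP traces, disregarding any shared with parental cells. Tunicamycin should move signal from the larger, mature species to a smaller one. Since expression is constitutive, some mature receptor made before treatment will remain. If the peaks overlap, resolve the samples on a 4–12% Bis-Tris gel.
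5. Rank clones by (mature area + immature area) / loading signal, using baseline-corrected areas. Record mature / (mature + immature) as well to expose poor processing.
6. Check your finalists by near-saturating radioligand binding to membranes, which counts binding-competent receptor, or with a cell-impermeant CLIP substrate, which reports surface receptor.

Any SNAP-tagged protein you add later will also be detected, so run each construct alone to check for overlap.

The evidence for the HA problem is qualitative and limited to one construct and antibody, so no factor can correct your pilot. Keep anti-HA only if its peak pattern matches that of the antiserum.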